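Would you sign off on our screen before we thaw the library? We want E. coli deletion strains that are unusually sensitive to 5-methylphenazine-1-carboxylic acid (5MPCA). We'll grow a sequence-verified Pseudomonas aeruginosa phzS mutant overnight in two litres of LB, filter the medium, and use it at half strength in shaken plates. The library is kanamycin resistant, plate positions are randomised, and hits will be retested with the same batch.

One link is unmeasured: you go from a confirmed mutation to an assumed chemical. Losing an enzyme stops its reaction, but what then happens to the substrate depends on the rest of the cell, and there may be little to harvest.

For reasons that remain unclear, overnight medium from phzS mutants can be almost devoid of 5MPCA. It still contains other secreted products, so your screen could find strains sensitive to those. Retesting with the same batch would confirm them, and you would assign their genes to the wrong compound. Not all labs find the same thing, so keep the library frozen while you check a small culture. Mix clarified medium 1:1 with methanol and look for m/z 239.0815 by positive-mode LC-MS.

Unless that shows plenty, make the batch in E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Recreate that allele, because simply omitting the gene is untested. Grow it overnight at 30 °C, using kanamycin selection to sustain yield, and verify the filtrate. Add dithiothreitol to 5 mM just before use for greater activity. Then titrate on a kanamycin-resistant derivative of the library's parent to find a partly inhibitory dose, and screen against empty-vector filtrate with identical kanamycin and dithiothreitol.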